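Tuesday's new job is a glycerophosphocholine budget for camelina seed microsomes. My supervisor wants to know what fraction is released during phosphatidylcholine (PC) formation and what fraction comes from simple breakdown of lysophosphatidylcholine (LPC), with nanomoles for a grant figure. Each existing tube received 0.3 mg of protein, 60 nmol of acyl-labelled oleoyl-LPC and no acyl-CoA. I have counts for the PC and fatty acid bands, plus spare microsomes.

A quick budget could credit hydrolysis with far too much. These tubes received 200 nmol/mg, whereas the native LPC pool in safflower microsomes is around 14. Such an excess can push the products towards fatty acid, and arithmetic cannot undo that.

I therefore need camelina's own pool per tube, E. I will isolate its LPC by thin-layer chromatography and quantify the methyl esters by gas chromatography against an internal standard. Then I will rerun a 15-minute time course at 30 °C with the dose, A, just under E. Support for the dose effect is slight, so I will include 0.5, 1, 2 and 5 times E.

This time I will also scrape diacylglycerol, which probably comes from new PC. Those two bands together give T, and fatty acid gives H. Transacylation consumes two LPC molecules per glycerophosphocholine released, so its share is (T/2)/(T/2 + H).

Assuming the pools mix and react alike, effective specific activity is S = stock value × A/(A + E). The routes then supply approximately T/(2S) and H/S nmol. My caption will specify isolated membranes.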